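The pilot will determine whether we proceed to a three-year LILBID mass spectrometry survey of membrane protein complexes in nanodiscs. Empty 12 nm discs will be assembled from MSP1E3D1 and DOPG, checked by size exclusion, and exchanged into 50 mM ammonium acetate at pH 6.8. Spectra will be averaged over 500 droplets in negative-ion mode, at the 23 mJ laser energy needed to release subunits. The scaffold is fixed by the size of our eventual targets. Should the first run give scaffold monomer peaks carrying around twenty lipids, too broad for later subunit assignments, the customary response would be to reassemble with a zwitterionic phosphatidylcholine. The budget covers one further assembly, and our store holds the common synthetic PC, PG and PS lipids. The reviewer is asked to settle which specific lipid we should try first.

The customary switch assumes that the anionic headgroup holds lipid on the scaffold. Salt bridges between PG and lysine or arginine are possible, but MSP1E3D1 is net negative at pH 6.8, and it grips the bilayer mainly through hydrophobic contact with the acyl chains. LILBID releases complexes from aqueous droplets, so those contacts should matter as the disc breaks up. DOPC would keep the same long oleoyl chains, and POPC would shorten only one, so either risks spending the last assembly on the same problem.

Lowering the laser energy would not help, since 23 mJ is needed to release subunits, and a smaller scaffold is excluded by the targets. More averaging would reduce noise without narrowing a real distribution of adducts. The useful variable is therefore chain length. Myristoyl chains have four fewer carbons than oleoyl chains, offer less hydrophobic contact and leave lipid assemblies much more readily. Lauroyl chains would go further, but make a thin bilayer that is a poorer host for membrane proteins.

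That leaves the headgroup. DMPC makes excellent discs and would be the better choice if salt bridges dominate retention. However, it removes the repulsion among lipids, and between lipid and scaffold, that should help a disc come apart, and its choline group can itself associate with acidic residues. Keeping PG also preserves charge that should favour negative-ion detection. PS retains that charge but adds further groups capable of binding protein, with no clear benefit. DMPG forms discs readily with this scaffold, and its transition temperature of about 23°C is easily accommodated.

If the DOPG peaks prove too broad, the further assembly should use DMPG, prepared at or slightly above that transition temperature. Confidence is fairly high that it will retain fewer lipids than DOPG, and moderate that it will outperform DMPC, since that ranking is inferred from the chemistry.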